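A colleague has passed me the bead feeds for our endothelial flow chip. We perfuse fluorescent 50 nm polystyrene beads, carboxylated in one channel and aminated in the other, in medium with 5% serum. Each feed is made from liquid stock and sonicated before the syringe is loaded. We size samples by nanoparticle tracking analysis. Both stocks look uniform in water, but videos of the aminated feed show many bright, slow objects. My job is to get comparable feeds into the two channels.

Before changing anything else, I will make an aminated feed that never enters the sonicator. I will split one fresh dilution, vortex half, sonicate half, and track both immediately at the same dilution and camera settings. Medium alone will show me the background, and the carboxylated feed will get the same check.

Those slow objects are probably clusters, and sonicating harder could be exactly the wrong response. Ultrasound can aggregate aminated polystyrene in serum-containing medium while carboxylated beads tolerate it. Reformulating the medium would also be premature, because vortexed aminated beads can remain mostly single at first even with a zeta potential near zero.

If only the sonicated half has a tail of large particles, I will load vortexed beads. If both do, I will look into the medium, concentration and stock. The channels need matching size distributions, even if the feeds are mixed differently.

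The evidence does not cover our exact setup, so I will repeat this on separate preparations. I will also fill the syringe at the last minute and sample it after perfusion to catch gradual clustering.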